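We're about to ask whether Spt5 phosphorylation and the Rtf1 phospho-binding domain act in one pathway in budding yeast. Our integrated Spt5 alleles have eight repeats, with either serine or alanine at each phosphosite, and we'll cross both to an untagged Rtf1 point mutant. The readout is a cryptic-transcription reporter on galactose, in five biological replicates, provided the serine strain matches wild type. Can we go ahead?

Your go-ahead criterion tests an engineered scaffold only while everything else is intact. Spare capacity can be lost without any sign under those conditions, and its absence may emerge only when two further defects meet. A control can pass, then, while the scaffold determines the interaction.

Eight repeats is well short of the native budding yeast array. In fission yeast, a shortened Spt5 array makes phosphosite loss synergize with a binding mutation in Prf1, the Rtf1 counterpart, although the full-length alleles behave epistatically. That evidence covers just one protein pair, so I suspect rather than know that yours could split one pathway into two.

I would extend the strain set first. Shortening counts as another mutation, and even identical phosphosite phenotypes at both lengths wouldn't show that it is harmless in the double. Synthesize the alanine substitution in every repeat of a native-length array and integrate it at SPT5. Measure all eight combinations of length, site and Rtf1 genotype, including the short serine array with mutant Rtf1, which should reveal any interaction caused by truncation alone. Analyse the lengths separately, and draw your pathway conclusion from the native-length double mutant.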